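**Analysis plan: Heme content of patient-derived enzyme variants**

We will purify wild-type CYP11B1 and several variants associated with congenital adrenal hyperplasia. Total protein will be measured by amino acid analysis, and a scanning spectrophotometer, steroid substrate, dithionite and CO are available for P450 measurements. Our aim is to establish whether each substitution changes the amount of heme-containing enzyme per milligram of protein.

The customary CO difference assay undercounts CYP11B1 because dithionite reduction remains partial despite saturating substrate. We will therefore use 5 mM Cymal-5 in place of substrate, applying Δε450−490 = 91 mM⁻¹ cm⁻¹ only when absolute spectra show conversion to 448 nm with no 392 or 420 nm band.

Evidence for Cymal-5 in variants is thin, and inactive P420 may form. Each pure protein will also be quantified unreduced, fully shifted to high spin with 11-deoxycorticosterone, using ε393 = 96 mM⁻¹ cm⁻¹. This estimate can include inactive heme but will take precedence wherever CO conversion fails.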